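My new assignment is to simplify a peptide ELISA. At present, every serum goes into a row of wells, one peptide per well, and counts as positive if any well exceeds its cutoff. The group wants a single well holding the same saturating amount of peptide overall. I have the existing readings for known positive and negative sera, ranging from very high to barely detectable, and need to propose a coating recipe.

My instinct is to include everything useful, but I should expect a serum to give less signal on the pool than on its favorite peptide. Having more antigen than antibody does not settle the matter. The likely trouble is that an antibody's second arm seldom finds a matching peptide within reach.

So the height of each reading counts for more than the tally of positives. Strong peptides have signal to spare, whereas a pool of moderate ones might give up twenty points of sensitivity.

I will propose only strong, widely recognized peptides, from several proteins if possible, each at the total concentration divided by their number. Then I will assay pool and individual wells together, using the same sera and detection reagents and keeping the faint responders in. After subtracting each serum's no-peptide blank, I will calculate a fresh pool cutoff from negatives. Any further peptide must bring a net gain in positives at unchanged specificity.

Labs disagree about how much small pools lose. Ours must therefore face independent sera, with the full row and the best lone peptide as comparators.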